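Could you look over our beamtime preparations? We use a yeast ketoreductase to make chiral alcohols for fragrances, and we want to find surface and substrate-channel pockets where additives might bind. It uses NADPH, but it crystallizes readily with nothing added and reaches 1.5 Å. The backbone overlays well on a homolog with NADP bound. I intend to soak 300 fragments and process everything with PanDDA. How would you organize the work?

Before growing hundreds of those crystals, set up co-crystallization with saturating NADP. PanDDA compares each map with an average across crystals. If the loops that normally grip the cofactor are loose, their variation can produce far more events than your fragments do. Your resolution and backbone overlay cannot exclude that, and none of the sites you want requires an empty cofactor pocket.

Begin by comparing your model with the homolog right around that pocket. Look for unbuilt residues, poor density and raised B-factors. If the bound form is better ordered, or you cannot decide, use cofactor.

Next, find the Kd for the cofactor form you will use, since NADP and NADPH can bind quite differently. Occupancy is about L/(L + Kd), and you want more than 95%. L is the free concentration in the drop, so allow for dilution and for what the protein takes up. A Kd of 0.1 mM, for example, calls for about 2 mM free cofactor or more. Mix it in before setting drops, optionally leaving it on ice for 15–30 minutes. Add no ketone substrate or inhibitor.

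Then try a mock soak. Reasonable starting conditions are 100 mM fragment and 10% DMSO for 24 hours, so reproduce those without the fragment. Check both the cofactor density and the loops, and supplement the soak if cofactor washes out.

This advice rests on experience with a single NAD enzyme, which makes a pilot essential. Put about 40 solvent-only crystals and a handful of fragment soaks through PanDDA. If the same loops keep being flagged, finish building the ground-state model, and change the protein state if that fails. Your present crystals are acceptable if they pass this test, and grouping datasets by conformation may help them.

Finally, inspect unexplained density next to good ligands, because it may show a real protein movement. Test any binders in your reaction, as binding alone does not establish an effect on activity.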